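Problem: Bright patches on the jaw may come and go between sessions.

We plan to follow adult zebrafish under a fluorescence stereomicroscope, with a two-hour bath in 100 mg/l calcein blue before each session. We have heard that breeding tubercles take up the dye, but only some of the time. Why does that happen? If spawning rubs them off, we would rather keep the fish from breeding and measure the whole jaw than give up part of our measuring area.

The cause is only partly known. Calcein stains the keratinized tubercle caps, and individual discs or rows go dark unpredictably, from one day to the next, becoming stainable again after 7–14 days. Caps are shed in sheets, which probably explains the cycle, but that link has not been shown directly. Shedding is expected particularly after spawning, which does not mean that it happens only then. Do not count on a breeding ban to hold the signal steady. Subtracting a baseline cannot correct a changing signal either.

Stain a few fish of the study age from each group, and view them from below and sideways at your bone settings. If surface discs or rows glow, compare values with and without them. If none glow, restain two weeks later, and keep the whole outline if that is also negative.

If the difference matters, give up the area and try exclusion by position. Map tubercles in reflected light and fluorescence, and omit everywhere they lie at any session, plus a margin for glow. Measure one anatomical region clear of them in every group, with background also taken outside the excluded areas.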